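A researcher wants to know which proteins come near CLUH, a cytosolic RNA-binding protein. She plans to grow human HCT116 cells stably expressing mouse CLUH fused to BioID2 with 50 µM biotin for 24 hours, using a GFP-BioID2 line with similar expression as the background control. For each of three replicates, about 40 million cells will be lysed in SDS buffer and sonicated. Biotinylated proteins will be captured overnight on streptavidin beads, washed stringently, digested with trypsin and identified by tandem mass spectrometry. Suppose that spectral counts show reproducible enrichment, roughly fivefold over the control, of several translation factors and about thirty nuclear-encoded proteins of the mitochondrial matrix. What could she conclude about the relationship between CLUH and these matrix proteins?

I start with where the biotin gets attached. BioID2 releases a short-lived reactive intermediate that labels lysines within roughly 10 nm, and it should not cross the mitochondrial membranes in useful amounts. These matrix proteins, however, are made on cytosolic ribosomes, so they can be labelled during or just after synthesis. The tag is covalent and can travel with them into the matrix, accumulating over 24 hours. SDS lysis recovers them from either compartment while stopping further labelling and breaking up complexes. The counts therefore record past proximity, wherever the protein ended up.

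Could the tag instead block import and strand precursors beside CLUH? Biotin is small, labelling is usually sparse, and the import machinery accepts modified side chains. Labelling a presequence lysine could hinder some molecules, but to dominate the signal, this would have to happen widely across thirty proteins. Even then, the first tag requires an encounter with the ligase, and GFP-BioID2 applies the same chemistry. Stranding might inflate some counts, but it is unlikely to create the selectivity.

I also wonder whether some fusion protein enters the matrix and labels residents there. That would require import of a large cytosolic protein with no known matrix-targeting sequence, and the accompanying translation factors fit a cytosolic encounter much better. Naturally biotinylated mitochondrial carboxylases will bind the beads, but should do so similarly in both lines.

I would conclude that these proteins come preferentially near CLUH, most likely as nascent chains or newly made precursors before import, consistent with CLUH acting near the translation of their mRNAs. The data do not show direct binding, CLUH residence in the matrix or a requirement for CLUH in import. A short labelling pulse with a faster ligase, with and without translation inhibition, would test the link to synthesis.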